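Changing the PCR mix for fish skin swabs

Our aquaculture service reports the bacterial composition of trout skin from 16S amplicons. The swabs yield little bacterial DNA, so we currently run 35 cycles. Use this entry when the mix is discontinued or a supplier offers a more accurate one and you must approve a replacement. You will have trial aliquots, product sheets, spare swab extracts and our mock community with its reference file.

1. Do not rank mixes by advertised fidelity. It describes misincorporation and does not predict chimeras, which arise when incomplete products prime on related templates.
2. Shortlist KAPA HiFi and AccuPrime, which may form severalfold fewer chimeras than some alternatives. The evidence is limited and does not extend to similarly branded formulations, so test the exact product.
3. Amplify mock and swab DNA with the current and candidate mixes at 25, 30 and 35 cycles, because chimeras and base errors both accumulate with cycling.
4. Enumerate the mock's two-parent chimeras, and mark reads matching one at least three bases better than any reference. Report 100 × marked reads / total reads. This figure matters most, since software leaves many chimeras behind.
5. Determine raw and denoised base errors from unmarked reads, because denoising usually makes enzyme differences small.
6. Check what proportion of marked reads our caller detects, since poor detection can resemble clean PCR.
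7. Approve a mix on chimeras, denoised errors and usable yield, watching KAPA for weak product and primer dimers. Adopt the lowest sufficient cycle number and reset our quality baseline, which no longer applies.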